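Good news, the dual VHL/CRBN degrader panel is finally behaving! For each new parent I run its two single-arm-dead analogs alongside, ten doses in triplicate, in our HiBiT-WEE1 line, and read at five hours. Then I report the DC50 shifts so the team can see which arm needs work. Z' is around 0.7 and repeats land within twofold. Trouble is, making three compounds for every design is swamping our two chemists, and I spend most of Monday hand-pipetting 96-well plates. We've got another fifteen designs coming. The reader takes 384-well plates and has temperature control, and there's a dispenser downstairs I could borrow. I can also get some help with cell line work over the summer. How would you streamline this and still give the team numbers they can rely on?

I'd use the summer help to make VHL and CRBN knockouts in your HiBiT-WEE1 line, and move to 384-well plates now. Testing each parent in wild-type and both knockout lines cuts the next round from 45 compounds to 15. It also removes a weakness in the analog shifts. Disabling an arm, even by inverting one stereocenter, can raise intracellular exposure, so the remaining arm degrades more and a useful arm looks idle. Tell the team that small analog shifts are unresolved for now. Your assay is performing well, so keep the ten doses and five-hour read.

Use Cas9 RNPs with two independent guides per ligase, and keep high-efficiency pools or two or three clones each, alongside a mock-edited control. Confirm protein loss, comparable baseline HiBiT signal, and normal activity of the remaining ligase, using MZ1 and dBET6 with a BRD4 blot. Then run three or four existing parents with their analogs to see whether your series has this bias. Parent and VHL-dead analog should overlay in the VHL knockout, where both can use only CRBN, and likewise for the CRBN pair. If the VHL-dead analog wins, check its exposure by comparing both compounds' CRBN engagement in live and lysed cells. Make new analogs only for finalists and surprising results.

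Borrow the dispenser for cells and lytic reagent, starting around 3,000 to 5,000 cells in 25 µL with an equal volume of reagent. If it handles nanoliter DMSO volumes, use it for dosing too. Otherwise, make one dilution plate and transfer to all three lines by multichannel. With the outer wells unused, eight designs and a reference fit in triplicate with controls, so the whole set takes six white plates. Keep DMSO constant, stagger dosing to match read times, and check Z' and a few known DC50s before switching.

Report each parent's knockout DC50 shifts with Dmax from two independent days, normalized to each line's own vehicle, and treat shifts under about threefold as unresolved. A small shift can mean the other arm compensates, so judge each arm by the activity it supports alone.

Until the lines are ready, pretreatment with 20 µM VH298 or pomalidomide can provide provisional rankings, with ligand-only controls and single-ligase degraders to confirm blockade. Live kinetics on your heated reader would help separate close leads, but it requires LgBiT expression, so I'd do that last.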